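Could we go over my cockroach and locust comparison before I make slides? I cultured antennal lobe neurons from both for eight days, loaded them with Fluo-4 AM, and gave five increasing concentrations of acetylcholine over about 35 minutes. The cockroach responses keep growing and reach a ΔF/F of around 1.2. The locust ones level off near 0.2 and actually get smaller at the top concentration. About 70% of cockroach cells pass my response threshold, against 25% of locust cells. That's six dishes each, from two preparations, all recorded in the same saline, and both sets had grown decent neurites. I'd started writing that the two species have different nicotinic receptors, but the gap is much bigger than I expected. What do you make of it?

I'd hold off on the receptor claim, because my best bet is the dye. Cultured locust neurons can rapidly compartmentalise and expel common AM indicators, even ones that work in other insects. Small signals, few responders and a late decline all fit, and with ascending doses, your highest concentration is also your latest time point. Check the raw baseline fluorescence in your existing movies for fading or speckled somata.

The quickest experiment is to give both species the ionophore calcimycin (5 µM), at the start in some dishes and after 35 minutes in others. It bypasses receptors, so weak locust responses throughout suggest little cytosolic dye, while a late drop suggests dye loss. In either case, switch to Cal-520 AM, which loads locust neurons well (8 µM in L15 with 10 mM HEPES, pH 7.3, for 90 minutes at 30 °C), and validate it the same way in both species. If the baseline still fades, load at room temperature and try 1 to 2.5 mM probenecid during loading and recording, in both species.

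Next comes desensitisation. If calcimycin responses hold up, give the top acetylcholine concentration first on a fresh dish. A much bigger response means you need pulses of a few seconds, three to five minute washes and a shuffled order. The shared saline could also suit cockroaches better, since neurites only show that the cells were happy in culture medium. Compare its osmolarity with that medium, and try a locust saline if bright cells respond poorly to about 50 mM potassium, given early and late to catch rundown.

If the gap survives, repeat with 1 µM atropine, since acetylcholine also activates muscarinic receptors, and try carbachol to bypass cholinesterase. Patching would be the firmer test, as much of the calcium enters through voltage-gated channels.

For the slides, show dish means marked by preparation and say "acetylcholine-evoked Fluo-4 signals were smaller in locust cultures, with dye retention still to be checked". With two preparations, call it preliminary and aim for four or five per species.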